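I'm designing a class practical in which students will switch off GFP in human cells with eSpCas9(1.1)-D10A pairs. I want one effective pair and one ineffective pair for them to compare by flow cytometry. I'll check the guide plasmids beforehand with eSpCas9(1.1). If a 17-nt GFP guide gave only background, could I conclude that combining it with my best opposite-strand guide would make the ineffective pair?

You would be certifying something as inert because one particular outcome was missing, and activity that stops short of that outcome escapes such tests. Trout vaccines can look harmless in this way on a scale built around abdominal adhesions, despite causing pigmentation and fluid.

Your missing outcome requires both HNH and RuvC cutting, whereas the students' enzyme uses only HNH. Their "ineffective" pair might therefore knock out GFP nicely.

A truncated guide with background nuclease activity can work in a nickase pair, possibly because RuvC no longer matters or because its partner compensates. Don't classify it by length or nuclease score. Test the actual pairs with D10A in three independent transfections, read knockout around day 10, and use non-targeting guides for a dependable negative.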